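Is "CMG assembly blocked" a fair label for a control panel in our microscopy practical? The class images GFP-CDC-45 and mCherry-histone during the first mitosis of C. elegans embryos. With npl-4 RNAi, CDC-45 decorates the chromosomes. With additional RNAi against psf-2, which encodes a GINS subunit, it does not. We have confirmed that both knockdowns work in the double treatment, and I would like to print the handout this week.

Keep the label and print the handout. Missing mitotic CMG is ambiguous when the depleted protein might activate the helicase, because failed activation can produce the same picture as failed assembly. For such a protein, you would check whether GINS persists on the condensed chromosomes just after meiosis II. Your target, however, is part of GINS and therefore part of CMG itself. The complete helicase cannot form without it, and you have verified the depletion. Show the two panels with matching exposure and contrast. No earlier imaging is needed.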